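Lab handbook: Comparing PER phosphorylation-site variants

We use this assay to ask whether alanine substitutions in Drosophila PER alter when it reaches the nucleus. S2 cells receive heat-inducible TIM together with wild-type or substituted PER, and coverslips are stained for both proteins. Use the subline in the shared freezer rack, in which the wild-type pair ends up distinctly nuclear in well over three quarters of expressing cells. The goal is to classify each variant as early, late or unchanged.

Some S2 sublines appear short of importin α1, which binds TIM and brings PER in with it. Wild-type entry then stalls in roughly half the cells, and variants should be compared only after a pilot with and without full-length importin α1. Our subline already imports the wild-type pair efficiently, so use the ordinary two-plasmid assay.

1. Transfect every variant alongside wild type in this subline, because import capacity may differ between stocks.
2. After about two days, heat-shock at 37°C for 30 minutes to give all wells a common start.
3. Fix at zero, one, two, three, four, six and eight hours, so that both early and late entry are caught.
4. Score at least 100 cells per condition blind. Count nuclear and uniform staining separately, since pooling them conceals partial entry.
5. Compare onset and plateau with wild type, because a substitution could alter either.
6. Report shifts as effects on entry in S2 cells. Claims about the clock need confirmation in pacemaker neurons.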